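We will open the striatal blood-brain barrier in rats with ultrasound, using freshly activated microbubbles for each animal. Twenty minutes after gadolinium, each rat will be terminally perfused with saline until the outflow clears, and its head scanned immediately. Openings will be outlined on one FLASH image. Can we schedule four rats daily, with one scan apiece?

Bubble decay over the day is no concern, since each rat gets a fresh preparation. Outlining leakage from a lone image gave me more pause, because tracer within vessels can pass for tracer that has escaped. In living animals, that can inflate FLASH outlines. It is the reason for using blood-suppressing T1-SPACE turbo spin echo there (TR 700 ms, TE about 6.4 ms), with a local check because labs report mixed results.

That error requires gadolinium-laden blood in the head during imaging, however, and your perfusion will have washed it out. There will also be no flow for SPACE to suppress. FLASH already provides the flat background you need, so book the four daily slots and outline the images as proposed.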